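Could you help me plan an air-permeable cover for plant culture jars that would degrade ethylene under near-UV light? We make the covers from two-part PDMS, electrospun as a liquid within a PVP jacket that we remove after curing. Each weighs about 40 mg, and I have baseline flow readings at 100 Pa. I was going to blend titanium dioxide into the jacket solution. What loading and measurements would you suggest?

I would add the oxide after the fibers are cured and washed. With ZnO, loading the jacket around liquid silicone can produce a practically sealed film, despite normal-looking fresh fibers and only about 1 wt% retention. That is not established for titanium dioxide, so treat it as a risk to test, and these ZnO conditions as a starting point.

Collect particle-free fibers on mesh at 100 °C, keep them at that temperature for 24 hours, and rinse in ethanol three times. Immerse each supported cover in 0.1–0.35 mg/mL oxide in isopropanol, providing 4–14% of its weight. For your 40 mg cover, 10% is 4 mg, which takes 20 mL at 0.2 mg/mL. Apply 365 nm light at 5 mW/cm² for two hours, rinse, dry, and confirm that particles stayed attached.

Compare flow and fiber fusion with several plain covers. If you try one jacket-loaded mat, judge it only after complete washing. Measure ethylene loss last, against illuminated plain covers, because even a sealed surface can be photocatalytically active.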